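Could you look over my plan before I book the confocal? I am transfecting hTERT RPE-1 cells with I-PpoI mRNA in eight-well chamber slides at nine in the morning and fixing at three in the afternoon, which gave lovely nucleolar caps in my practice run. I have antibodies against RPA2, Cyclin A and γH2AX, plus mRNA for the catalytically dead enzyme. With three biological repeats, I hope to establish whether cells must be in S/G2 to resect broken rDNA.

Spread your wells over 0, 1, 2, 4 and 6 hours, using a separate slide for each fixation. The eleven o'clock slide matters most. At 2 hours, expect caps on most nucleoli and strong RPA mainly in S/G2. From about 4 hours G1 cells gain RPA as well, so your afternoon fixation could conceal the very dependence you are testing. This late signal may be especially noticeable in untransformed epithelial cells like yours.

On the early slides, verify that γH2AX is comparable with and without Cyclin A. Define RPA positivity against the dead enzyme, including foci in the nucleolar interior and at the rim. Then graph the fraction of damaged cells that are RPA-positive over time for each group. Add CtIP knockdown, which should reduce the signal, and stain for RPA2 phospho-Ser4/Ser8, which should accompany it.

An early gap that later closes means prompt resection is stage-dependent. Describe the G1 rise separately, as following prolonged nuclease exposure. Continual recutting might cause it, but this design cannot exclude G1 simply resecting slowly.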